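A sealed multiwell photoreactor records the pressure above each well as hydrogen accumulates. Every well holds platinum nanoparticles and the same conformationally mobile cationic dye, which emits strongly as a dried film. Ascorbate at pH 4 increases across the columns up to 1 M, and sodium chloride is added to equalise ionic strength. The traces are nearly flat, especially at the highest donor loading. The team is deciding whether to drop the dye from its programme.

A quick reading would call the dye inactive, although the plate may never have contained its active form. To see why, write each pressure slope as approximately proportional to f × a, where f is the fraction of dye aggregated and a is the activity of those aggregates. Dissolved molecules contribute little because internal motion drains their excitation.

Equalising ionic strength does not fix f. Chloride associates weakly with the headgroups, and plentiful ascorbate can dissolve the dye, pushing f towards zero. Charge-diffuse iodide raises f by entering the aggregate, without shutting down platinum.

Therefore, run a sodium iodide gradient at every ascorbate level, extending beyond 25 mM for the molar wells. Locate each fluorescence quantum yield plateau, establish by microscopy that particles exist, and measure hydrogen there alongside wells receiving water. Filtering afterwards should leave the activity with the solid.

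Next, a depends on preparation. Dispense the salt quickly and give all wells the same unheated history, since annealing into larger crystals can reduce rates roughly tenfold while dimming emission far less. Support for these amounts is limited to one dye family, so include separately annealed samples as a check.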